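A flat curve invites you to say that a treatment has done all it can. With EDTA on dimly lit cyanobacterial membranes, you'd be wrong. It speeds photosynthetic electron flow by easing proton backpressure, but also strips off the antennae that catch light. Reagents chosen to remove one component often take its loosely bound neighbours.

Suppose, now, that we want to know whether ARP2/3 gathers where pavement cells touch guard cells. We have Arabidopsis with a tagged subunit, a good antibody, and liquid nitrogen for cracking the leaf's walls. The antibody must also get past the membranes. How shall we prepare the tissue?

We'll want detergent, and that is our EDTA. Lipid is its intended target, but ARP2/3 may go the way of the antennae, leaving an empty border that we'd believe. Antennae can be put back. A protein's location can't, so we must preserve it beforehand.

Aldehydes alone can let ARP2/3 wash out, even though it resists 1% Triton in microsomes. Don't count on saponin, which is untested. Use the crosslinker MBS, freshly diluted, at 400 µM for 20 minutes. Follow with an hour in 200 µM MBS, 2% formaldehyde and 0.5% glutaraldehyde, keeping 0.05% Triton in both baths. Then wash, shatter, and open the membranes with 0.1% Triton for an hour.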